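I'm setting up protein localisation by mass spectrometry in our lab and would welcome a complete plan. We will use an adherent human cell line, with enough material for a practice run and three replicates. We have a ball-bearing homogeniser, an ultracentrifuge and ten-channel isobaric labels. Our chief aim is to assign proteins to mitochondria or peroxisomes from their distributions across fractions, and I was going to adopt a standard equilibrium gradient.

Choose the fractionation for the pair you need, which here means piloting finely stepped differential centrifugation first. In gently lysed human osteosarcoma cells, it separates peroxisomes from mitochondria better than an 8–18% iodixanol gradient. The gradient workflow still distinguishes them and resolves more overall, but takes about three times as long to fractionate.

The advantage isn't established in other cells, and results are mixed between labs. In mouse liver, pelleting followed by denser iodixanol separates the pair well. Use your practice run to check your own line.

1. Homogenise gently in isotonic sucrose without detergent. Harsher lysis may not preserve the advantage.
2. Spin out unbroken cells at 200 × g.
3. Spin the cleared lysate, keep the pellet and transfer the supernatant to a harder spin. Continue until you have nine pellets, the last at 120,000 × g, and keep the final supernatant. The benefit hasn't been shown with fewer spins. Mixed pellets are fine, because the information lies in the pattern across them.
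4. Blot all ten fractions for mitochondrial, peroxisomal, endoplasmic reticulum (ER), lysosomal and endosomal markers. Look for mitochondria enriched in earlier pellets than peroxisomes.
5. Check the neighbours. ER runs close to peroxisomes, and lysosomes to mitochondria, although their markers still classify well in osteosarcoma cells. In another human line, endosomal proteins pellet with peroxisomes, so that profile alone doesn't prove residence.
6. Label each replicate as one multiplex. Divide each protein's ten values by their sum.
7. Plot later principal components as well as the first two, since compartments that coincide in one view sometimes separate in another.
8. For each pair, use full profiles to divide the mean distance between marker sets by the mean distance within each. A ratio near one means poor separation.

Go ahead if mitochondrial and peroxisomal markers separate reproducibly from each other and from the other three sets. If they overlap, pilot pelleting followed by 20–27.5% iodixanol steps, or report a merged class.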